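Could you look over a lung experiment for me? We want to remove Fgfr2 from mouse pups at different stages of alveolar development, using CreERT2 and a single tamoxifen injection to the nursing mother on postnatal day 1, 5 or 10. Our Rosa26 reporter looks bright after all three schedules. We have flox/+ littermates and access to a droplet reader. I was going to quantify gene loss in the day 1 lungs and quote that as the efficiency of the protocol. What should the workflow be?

Your three groups receive the drug through milk at different ages, yet only the youngest would be measured. For Pkd1 in kidney, measured deletion can fall tenfold or more over that span, much faster than growth predicts. The evidence is narrow and lung may behave differently, but a bright reporter cannot tell you what happened at Fgfr2.

1. Pilot every induction day and dose at Fgfr2 itself. Use Cre-positive flox/+ pups from several litters, since litters can differ greatly. If you need substantial deletion, start with day 1 or 2, and expect the benefit of extra drug to level off.

2. Run duplex droplet digital PCR with about 100 ng of lung DNA per 25 µL, placing one amplicon inside the floxed region and one outside. Percent deletion is 200 × (1 − R/R0), where R is inside/outside and R0 is the wild-type ratio. For flox/flox tissue, replace 200 with 100.

3. Measure the scatter in undeleted controls. A ratio standard deviation of 0.025 corresponds to five percentage points in heterozygotes. Report anything within the noise as an upper bound that assumes no excised DNA remains.

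4. Confirm every induction age with an assay across the recombined chromosomal junction. Excised DNA can survive as circles that the inside amplicon scores as intact, and whether this bias changes with age is untested. Calibrate with known mixtures of deleted/+ and undeleted DNA.

5. Size the day 10 assay for 1% deletion or less until your pilot says otherwise. That means at most about 170 junction copies per 100 ng. Combine wells to reach 100 positives, for roughly 10% counting error.

6. Include uninduced lung and a day 2 induction as run controls.

Only attribute a milder lung phenotype to developmental stage once you have shown that the groups had comparable deletion.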